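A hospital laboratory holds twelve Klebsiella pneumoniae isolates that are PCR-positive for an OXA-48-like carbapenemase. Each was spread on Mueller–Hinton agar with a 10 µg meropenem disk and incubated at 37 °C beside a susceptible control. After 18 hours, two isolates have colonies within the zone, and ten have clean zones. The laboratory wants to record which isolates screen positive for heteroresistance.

The ten clean zones belong to OXA-48-like producers and are only 18 hours old. Surviving subpopulations of these organisms may need 40 hours to form visible colonies, even within a susceptible-sized zone. The ten are therefore undetermined.

Measure and photograph the zones now, using only these diameters for susceptibility categories. Reincubate the same plates, including the control, to 40 hours in total, and compare them closely with the photographs. Discrete colonies of the same species at either reading make an isolate positive. Only a zone still clear at 40 hours is screen-negative. Record when colonies appeared, and report carbapenemase status separately.

A control zone that stays clear argues against drug decay alone explaining late growth. If it does not stay clear, repeat the run. Where possible, also incubate a disk containing 10 µg meropenem plus 5 µg avibactam for 40 hours. Colonies around meropenem alone suggest dependence on an avibactam-sensitive enzyme.

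Evidence for the best duration is thin, and very rare subpopulations can escape detection. Confirm important findings by population analysis profiling.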